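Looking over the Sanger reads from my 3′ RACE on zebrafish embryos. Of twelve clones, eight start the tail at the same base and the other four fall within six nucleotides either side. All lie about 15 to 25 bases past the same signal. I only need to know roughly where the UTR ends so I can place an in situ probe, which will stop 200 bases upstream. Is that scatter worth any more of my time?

No, that scatter is normal. Cleavage usually varies by a few nucleotides, and ends clustered 15 to 25 bases past one signal are just what a single poly(A) site looks like. Call the base shared by the eight clones the end of the UTR and make your probe, since six nucleotides either way cannot affect one that stops 200 bases upstream.

An antisense probe of about 600 to 1,000 bases works well for whole mounts. If the UTR is too short for that, extend into the coding sequence, and run a quick BLAST to avoid repeats or a close match to a paralogue, as zebrafish has many duplicated genes.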